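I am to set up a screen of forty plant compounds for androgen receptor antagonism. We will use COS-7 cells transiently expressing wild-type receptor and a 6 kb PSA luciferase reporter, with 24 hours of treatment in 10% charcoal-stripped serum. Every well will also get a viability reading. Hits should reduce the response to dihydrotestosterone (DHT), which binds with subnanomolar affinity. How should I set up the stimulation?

Most people would worry about toxicity posing as antagonism, but the viability readings will expose that.

What concerns me more is that a single stimulus will underlie every verdict, and I am tempted to take its strength from another kind of response. Different outputs of one signal can have different thresholds, below which they sit at background. I remember that a guidance protein laid in stripes repels some embryonic neurons at a dose that leaves others apparently indifferent. Those others collect on the stripes when given five times more.

Likewise, enough DHT to bind my receptor may be too little to drive this promoter. I would then have no induction to inhibit, and would discard real antagonists along with the inactive compounds.

The analogy can't give me the dose. That depends on the promoter: PSA can be practically silent at 1 nM yet strongly induced at 10 nM, whereas a simple tandem-element reporter works well at 1 nM. Since labs don't all agree, I'll measure both with vehicle and 0.1, 1, 2, 3, 5, 10, 30 and 100 nM. I'll fit the curves with the slope free, as the rise may be steep. Then I'll screen at a dose giving solid PSA induction short of the plateau, so that excess DHT doesn't outcompete the compounds.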